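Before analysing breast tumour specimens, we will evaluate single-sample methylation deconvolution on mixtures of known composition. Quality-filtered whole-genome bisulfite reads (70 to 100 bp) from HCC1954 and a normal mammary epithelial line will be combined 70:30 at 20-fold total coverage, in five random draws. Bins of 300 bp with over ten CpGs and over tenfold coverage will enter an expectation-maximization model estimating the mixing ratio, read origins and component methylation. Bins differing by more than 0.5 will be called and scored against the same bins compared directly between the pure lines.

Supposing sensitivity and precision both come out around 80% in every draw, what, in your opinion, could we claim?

Let's start with what the model needs: two reasonably uniform populations, and reads carrying enough coordinated CpGs to reveal their origin. Our bins give roughly three or more CpGs per read, and a methylation difference above 0.5 should make many reads distinguishable. Two cell lines suit those assumptions well.

Is depth a problem? At 20-fold coverage, we have about 14-fold from the major component and sixfold from the minor. Across 300 bp, that is roughly 20 minor-component reads, giving a methylation standard error of around 0.1 before assignment uncertainty. That will flip calls near the threshold but seldom erase a difference of 0.8. Those errors are already included in our 80%, so depth defines the conditions of the result without undermining it.

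Now we ask whether specimens share these properties. They contain stromal, immune and normal epithelial cells, along with tumour subclones, so two components become an approximation. Our mixtures cannot measure the cost of that, although it does not affect the comparison with the pure lines.

We could therefore claim that, in 70:30 read mixtures of these lines at 20-fold coverage, the method recovers about 80% of the large differences found by direct comparison in eligible CpG-rich bins, and about 80% of its calls agree with that comparison, without needing a separate normal sample as input. The five draws show stability to read sampling. That is a sound proof of principle and supports moving on to specimens, where accuracy remains to be measured.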